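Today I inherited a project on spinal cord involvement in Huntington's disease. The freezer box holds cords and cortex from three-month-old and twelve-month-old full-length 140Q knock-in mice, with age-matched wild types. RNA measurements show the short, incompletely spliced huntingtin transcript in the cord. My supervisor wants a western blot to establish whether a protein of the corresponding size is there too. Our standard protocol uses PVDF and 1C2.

My target is an exon 1-sized protein at endogenous abundance, and our protocol could hide it in two ways. The long repeat makes 1C2 tempting, but it can miss this fragment on direct blots. PVDF can also lose the fragment while retaining longer forms. The important changes are therefore mEM48, which detects soluble and aggregated protein, and nitrocellulose.

1. I will confirm that our allele has the mEM48 epitope, just after the proline-rich region of human exon 1.
2. I will start with the young animals, because signal shifts into aggregates with age.
3. I will sonicate the cords in RIPA with protease inhibitors and load whole lysate on a 4-20% Tris-glycine gel.
4. Alongside them I will run wild-type cord, knock-in cortex and exon 1 transgenic lysate with a similar repeat. The transgenic signal should be far stronger, so I will load less.
5. I will transfer to nitrocellulose with the stacking region attached, since aggregates remain there.
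6. I will try mEM48 at 1:50 and titrate against the positive and wild-type lanes.
7. I will look around 50 kDa, nearly double the calculated mass. On Tris-acetate it could be around 100 kDa, so the control on the same gel is my guide.
8. I will accept the band only if wild type lacks it, since mouse IgG heavy chain also runs at 50 kDa.

A matching band would support an exon 1-sized species. It would not define its end or its origin, because cleavage of longer huntingtin can give the same size as incomplete splicing.

These choices come from brain work, findings differ between labs, and the membrane evidence is thin. Before trusting a blank cord lane, I will compare both antibodies and both membranes on our own knock-in cortex.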